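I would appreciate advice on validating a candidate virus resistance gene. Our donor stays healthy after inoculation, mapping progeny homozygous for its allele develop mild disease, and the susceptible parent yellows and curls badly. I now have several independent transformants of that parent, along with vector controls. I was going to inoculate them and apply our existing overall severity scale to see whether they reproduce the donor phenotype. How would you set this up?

Your homozygous progeny get sicker than the donor, so even the entire locus probably supplies only part of its protection. A correct transgene might reduce virus tenfold and ease one symptom while the other keeps the overall score high.

Make vector controls your benchmark, and grade yellowing and curling individually from 1 (absent) to 5 (severe throughout), never taking a sum or maximum. Work blind with about ten plants per line and same-line mocks, at roughly 10, 14 and 28 days. Run Mann–Whitney tests for each symptom with a multiplicity correction. Measure virus in young leaves by qPCR and divide control load by transformant load. Evidence for uneven symptom relief is limited, so check which symptom follows load, then specify it before repeating.

Reproducibly lower virus plus one milder symptom in independent lines establishes resistance, with any lingering symptom reported as incomplete protection. Relief at unchanged load suggests tolerance. Confirm without bacteria if you used Agrobacterium to inoculate, and check the isoform and protein before believing a failure.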